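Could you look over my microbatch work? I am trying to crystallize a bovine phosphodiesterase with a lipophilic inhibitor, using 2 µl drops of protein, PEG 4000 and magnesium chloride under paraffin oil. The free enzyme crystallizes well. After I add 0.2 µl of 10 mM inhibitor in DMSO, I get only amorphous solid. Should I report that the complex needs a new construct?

That report could blame the protein for a solvent failure. Under oil too, diluted DMSO lets hydrophobic compounds precipitate and block crystal growth. Keep your dose, to protect occupancy, and remake the 10 mM stock from powder in 5 mM Tris-HCl pH 8.0 containing, by volume, 25% Cremophor EL, 24.5% ethanol and 40% PEG 400. Add 0.2 µl per drop as before. This mixture is only a lightly tested starting point, so set it beside DMSO, with enzyme-free and inhibitor-free controls. Should crystals appear, look for the inhibitor in an omit map.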